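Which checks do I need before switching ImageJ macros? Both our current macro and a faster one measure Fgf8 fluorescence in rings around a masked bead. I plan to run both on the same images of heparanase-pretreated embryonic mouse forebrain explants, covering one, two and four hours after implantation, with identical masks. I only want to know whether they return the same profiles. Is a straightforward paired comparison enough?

Yes, a paired comparison is the right design.

There is a trap in this preparation when people compare treated explants with untreated ones. After heparanase, an Fgf8 bead's signal sinks to about half by four hours, while a bead in untreated forebrain stays level. For that biological comparison, you would measure the bead's outer edge at several times and assign gradient differences to the tissue only when the beads matched.

Your macros, however, read the same image. Each pair of measurements shares one bead at one moment, so however far that bead has run down, it cannot create a source difference between them. You can leave it masked and proceed as follows.

1. Decide beforehand how much disagreement your downstream analysis can tolerate.
2. Give both macros the same pixel calibration, ring width, background region and tissue boundary. Confirm that both count distance from the same place, such as the mask's edge.
3. Run them on the original image files, and pair their outputs by image and ring.
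4. For each pair, subtract the current macro's value from the faster one's. Plot that difference against the pair's mean to reveal offsets or errors that grow with brightness. Correlation alone would not show agreement.
5. Plot the differences against distance too. Look closely at the innermost ring and at rings crossing the tissue boundary, where rules for including pixels matter.
6. Summarise by explant, because rings from one specimen are not independent. Keep bright and faint images in the set, and use absolute differences for the faint four-hour ones, since percentages become unstable near background.
7. Where outputs disagree, overlay both sets of rings on the image and see which pixels each macro counted.

If the differences stay within the tolerance you chose, switch to the faster macro.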